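An acceptance rule modelled on familiar positives makes its mistakes in one place: among real cases that lack the familiar trait.

An antibody, for example, is commonly scored as active against an HIV strain only if it halves infection. Some antibodies level off below that mark however much is added. Their real activity is recorded as resistance, and they appear to recognise fewer strains than they do.

Similarly, electrophysiologists expect a proton current to be sizeable and to reverse at a predicted voltage. Certain small immune cells from tumours carry currents so slight that electrical leak displaces the reversal. The customary criteria would probably reject many sound recordings. In both fields, a whole class fails for reasons unrelated to whether it is real.

**Worked case**

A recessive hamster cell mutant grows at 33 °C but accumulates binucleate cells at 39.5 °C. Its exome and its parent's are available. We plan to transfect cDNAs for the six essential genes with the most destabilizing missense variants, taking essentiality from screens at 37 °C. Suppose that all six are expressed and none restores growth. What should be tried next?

The list admits only heat-labile versions of proteins that are always needed. Demanding a missense change, like demanding half-inhibition, excludes a class outright. Essentiality at 37 °C, like reversal voltage, is a credential that a true case may lack. Testing the next six genes would repeat both exclusions, and might suggest that the cause lies outside the exome.

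In mouse cells, temperature sensitivity can result from total loss of a gene needed only when hot. The evidence is limited to one gene, so in hamster cells this is a possibility to test.

Return to all homozygous or hemizygous variants absent from the parent, including nonsense, frameshift and canonical splice changes. Rank them by involvement in cytokinesis and neighbouring processes, with no penalty for dispensability at 37 °C. If a wild-type cDNA rescues and its mutant version fails, knock out that gene in the parent, recovering clones at 33 °C. If heat creates the requirement, they should fail at 39.5 °C unless the gene is re-expressed.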